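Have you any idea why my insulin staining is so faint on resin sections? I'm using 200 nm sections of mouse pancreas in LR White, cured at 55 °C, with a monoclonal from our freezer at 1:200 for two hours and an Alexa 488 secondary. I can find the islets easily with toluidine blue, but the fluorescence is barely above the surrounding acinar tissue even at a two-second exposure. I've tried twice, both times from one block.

I suspect the monoclonal, either because it recognizes its epitope poorly in resin or because it has deteriorated in the freezer. Insulin is extremely abundant and normally stains brightly in LR White, and your cure temperature is reasonable. Antibodies only reach the section surface, though, so a clone that works on paraffin or cryosections can disappoint here.

I would test these possibilities in one run on neighboring sections containing an islet:

1. Try a different primary. A guinea pig polyclonal against insulin is the usual dependable choice, starting around 1:100 for a concentrate, with its matching secondary. Bright islets would clear both your block and your microscope.
2. Give your monoclonal a better chance with 1:20 and 1:50 overnight at 4 °C in a humid chamber. Pretreat with 50 mM glycine for five minutes, block with 1% BSA and keep the sections wet throughout.
3. Check detection. Confirm that the secondary matches the primary's species and isotype, and use a proven aliquot at 1:150 for an hour. Image with a high numerical aperture oil objective, since thin sections look dim at low power. A no-primary section will show how much acinar signal is background.
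4. Test for masking, especially if fixation was long or included much glutaraldehyde. Heat sections in 10 mM citrate, pH 6, at 95 °C for ten minutes, after drying them well onto coated slides so they stay attached.

If both insulin antibodies remain faint, stain for glucagon and try a separately processed block. Good staining only in the new block points to processing, in which case fix fresh 1 mm pieces in 4% formaldehyde for two to four hours and embed without osmium. Bright glucagon with weak insulin could mean degranulated beta cells, so use a healthy wild type for comparison if this mouse was diabetic.

If your monoclonal is a mouse antibody, a subclass-specific secondary will reduce background from endogenous IgG. Real signal should be granular and cytoplasmic, filling the islet core and sparing nuclei.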